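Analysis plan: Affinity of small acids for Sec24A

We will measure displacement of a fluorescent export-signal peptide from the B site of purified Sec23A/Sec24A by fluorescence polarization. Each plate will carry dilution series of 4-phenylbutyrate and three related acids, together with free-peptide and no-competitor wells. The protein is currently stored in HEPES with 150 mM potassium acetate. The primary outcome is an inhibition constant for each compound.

Only measurements made in chloride will enter the primary analysis. Acetate binds the same B-site arginines as the peptide and test acids, and simple competition gives apparent Kd = Kd × (1 + [acetate]/Kd,acetate). Because acetate's affinity is unknown, we cannot correct for it afterward. We will exchange the protein into 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, prepare all ligands in that buffer, and balance sodium with NaCl. The peptide's Kd will be measured there too. Parallel titrations in acetate at equal ionic strength will estimate the interference.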